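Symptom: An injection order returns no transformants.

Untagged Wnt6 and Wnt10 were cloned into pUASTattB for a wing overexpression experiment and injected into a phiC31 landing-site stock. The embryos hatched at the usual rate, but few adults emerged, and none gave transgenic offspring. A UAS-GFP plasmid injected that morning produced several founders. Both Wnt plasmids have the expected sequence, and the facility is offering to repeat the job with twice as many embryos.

Reclone into an attB UAS vector with a gypsy insulator on each side of the cassette before reinjecting. Construct-specific death after hatching suggests toxicity. Even with no Gal4 present, basal hsp70 activity probably makes enough Wnt to kill, a risk with untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10. A larger batch may still yield nothing, even at 18°C or with less DNA. Outcomes for Wg vary between labs, and support for insulation is thin, so test 200 to 300 embryos beside GFP and expand only if survival is normal.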